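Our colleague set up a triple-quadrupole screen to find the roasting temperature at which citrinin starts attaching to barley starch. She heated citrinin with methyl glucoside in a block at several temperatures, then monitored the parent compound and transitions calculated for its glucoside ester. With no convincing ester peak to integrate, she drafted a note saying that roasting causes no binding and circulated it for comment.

The conclusion does not follow. This surrogate can destroy citrinin without yielding recognizable conjugates, and a triple quadrupole sees only the transitions it is given. Intact ester is a poor target because the main conjugates have shed carbon dioxide in addition to water.

She should repeat the temperature series with actual starch and treat the products with heat-stable α-amylase in water (95 °C, 30 minutes). Using a digest of starch heated with citrinin at 140 °C for 60 minutes, she can develop positive-mode transitions from m/z 369.2, trying fragment 207.1 and checking single-ingredient controls for interference.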